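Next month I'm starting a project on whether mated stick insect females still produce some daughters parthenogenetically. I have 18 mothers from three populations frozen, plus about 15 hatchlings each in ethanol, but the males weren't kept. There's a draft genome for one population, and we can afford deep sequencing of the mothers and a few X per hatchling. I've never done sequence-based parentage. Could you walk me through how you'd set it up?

You can do this without the males. Find sites where each mother is confidently homozygous, then ask whether her hatchlings carry alleles she lacks. Sexual offspring will have paternal alleles across the genome, while parthenogenetic ones will show only background error.

I'd sequence the mothers to 25–30X and the hatchlings to 3X, using unique dual indexes. Extract mothers from leg muscle, because the abdomen may hold stored sperm, and use hatchling heads and legs. Pilot one family per population to check DNA yield and mapping.

Prepare one or two extra 3X libraries from every mother alongside her hatchlings, as that family's baseline for no paternal contribution. Background error may vary by genotype, so a borrowed baseline could make a noisy mother's parthenogenetic daughters look fathered. Yours may all behave alike, but check before pooling them. Downsampling her deep reads would miss variation between libraries.

Map everything with BWA-MEM, remove duplicates and call the mothers with bcftools. Keep nonrepetitive autosomal sites with at least 20 maternal reads, no more than twice her median depth and no reads for another allele. Focus on those that vary within her population. For hatchlings and maternal replicates, count reads supporting each allele with bcftools mpileup, since genotype calls are unreliable at 3X. Plot the fraction of nonmaternal reads by family. Parthenogens should sit near their own mother's replicates and sexual offspring well above them, although a closely related father will narrow the gap.

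Next, check candidates at the mother's heterozygous sites, asking how often two reads from the same site disagree compared with her 3X replicates. Full retention of heterozygosity suggests effectively clonal reproduction, while partial or complete loss suggests automixis or gamete duplication. A parthenogenetic daughter therefore needn't match her mother. Sex the hatchlings by X chromosome coverage, which is half the autosomal level in males. If the X isn't labelled, sequencing any adult male will identify its scaffolds.

Re-extract ambiguous hatchlings and a few clear candidates, and sequence them to 15–20X. Report rates by population, allowing for differences among mothers, because 15 hatchlings will miss a 10% rate in about one family in five. If you can, also confirm that the eggs were laid after mating.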